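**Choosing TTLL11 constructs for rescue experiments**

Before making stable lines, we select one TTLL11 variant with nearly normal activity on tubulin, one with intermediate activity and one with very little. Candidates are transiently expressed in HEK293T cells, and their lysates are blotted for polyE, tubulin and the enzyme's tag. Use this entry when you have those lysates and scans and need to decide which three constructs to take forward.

The signal on these scans arises when TTLL11 adds glutamate chains to cellular proteins and polyE binds those chains, whatever protein carries them. One carrier is an unidentified substrate lying between α- and β-tubulin. It remains glutamylated when microtubule binding is disrupted, so counting it can put a nearly inactive construct in the intermediate class.

1. Run candidates with wild type, empty vector, E441G and I594W. E441G is catalytically dead, while I594W binds microtubules poorly and exposes the middle band. Subtracting a negative control cannot remove that band, because active TTLL11 generates it.
2. Prepare a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS. Use Sigma L5750 or equivalent, because SDS grade affects tubulin separation. Begin with 150 V for 80 minutes in 50 mM Tris, 384 mM glycine and 0.1% SDS.
3. Load within the linear range of a wild-type dilution series, because saturation compresses differences.
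4. **Mark both α and β with their own antibodies on the polyE membrane.** This matters most, because the polyE band immediately under α may be the other substrate.
5. Give each of the three bands its own box. Rerun overlapping bands with less protein or a longer separation, since spillover inflates weak variants.
6. Confirm that I594W loses tubulin signal but keeps the middle band, and recheck the boxes if it resembles wild type. The pattern rests on qualitative overexpression evidence and needs establishing again in any other cell line.
7. Divide β polyE by total tubulin to get R, then score (R_variant − R_empty)/(R_wild-type − R_empty) at similar enzyme expression. We use β because the largely tyrosinated α is a poor substrate.
8. Choose constructs by this score and record the middle band separately. Loss of tubulin signal alone suggests faulty microtubule recognition, whereas loss of all three bands suggests faulty catalysis, folding or expression. Verify the finalists with purified enzyme and microtubules before investing in stable lines.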